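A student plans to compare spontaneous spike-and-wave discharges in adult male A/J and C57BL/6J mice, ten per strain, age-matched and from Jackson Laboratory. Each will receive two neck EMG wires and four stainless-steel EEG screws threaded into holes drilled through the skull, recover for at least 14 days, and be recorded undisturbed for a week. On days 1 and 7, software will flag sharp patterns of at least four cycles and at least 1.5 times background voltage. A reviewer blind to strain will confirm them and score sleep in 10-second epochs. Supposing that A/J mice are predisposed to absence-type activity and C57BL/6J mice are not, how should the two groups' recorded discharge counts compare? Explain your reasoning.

Skull screws record the summed activity of the underlying cortex. In absence-type activity, thalamocortical circuits oscillate synchronously, producing abrupt runs of spikes and waves, typically at roughly 6 to 8 Hz in mice. The software finds candidate runs, and the blinded reviewer uses their shape, the EMG and the sleep scoring to separate them from movement artifacts and normal sleep rhythms.

Could drilling and screw placement irritate the cortex enough to create such discharges? To distort this comparison, surgery would have to produce frequent, persistent events that resemble absence discharges, either mainly in one strain or in numbers large enough to hide a strain difference. That is unlikely here. Properly placed screws do not penetrate the brain, and 14 days allows acute irritation to subside. Both strains receive identical implants, so the C57BL/6J mice reveal the background from surgery and scoring. Local irritation also tends to give focal spikes or slowing, which look different from stereotyped, generalized spike-and-wave runs.

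The A/J mice should therefore show clearly more confirmed discharges, while the C57BL/6J mice should show few or none. The A/J events should be brief and recurrent, occurring mostly when the animals are still or drowsy. Counts will vary among individuals, so the comparison should use each mouse's discharge rate, with ten values per strain. Because the predisposition is a stable inherited trait, the A/J excess should appear on both day 1 and day 7.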